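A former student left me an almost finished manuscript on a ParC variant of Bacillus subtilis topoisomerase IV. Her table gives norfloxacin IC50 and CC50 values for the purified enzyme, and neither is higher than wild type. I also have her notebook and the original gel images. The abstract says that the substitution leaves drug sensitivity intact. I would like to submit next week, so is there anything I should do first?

Go back to her images, because the table cannot support that sentence. Norfloxacin might still block catalysis while producing hardly any breaks, and half of a tiny maximum can be reached at a low dose.

Check her notebook for matched, active enzymes and saturating doses. For each protein, calculate net maximal cleavage as the plateau percentage of input plasmid linearised minus the drug-free percentage. Add the variant/wild-type ratio, with replicate error, to the table. Keep the claim if the ratio is near one. Otherwise, report a partial response or, for a steep fall, biochemical resistance.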